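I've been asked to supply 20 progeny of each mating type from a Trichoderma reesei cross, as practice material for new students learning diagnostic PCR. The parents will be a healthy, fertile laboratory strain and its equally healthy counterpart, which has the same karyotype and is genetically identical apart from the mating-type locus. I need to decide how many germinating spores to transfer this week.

My first thought is to assume equal numbers. Is there any reason not to? I know that RutC30 crossed with A2 produces only about a quarter MAT1-2, and I would type a trial batch before trusting 1:1 in another cross involving mutagenized, rearranged or divergent parents.

These two strains, however, are healthy, have matching chromosomes and differ only at the mating-type locus. There is no linked damage or lineage difference to segregate. An even ratio is the right expectation, and a separate pilot would just add work.

That leaves ordinary sampling variation. Forty isolates would give me 20 of each on average, but I would usually be short of one type. For about 95% assurance of getting both, I want N/2 − 0.98√N to reach 20, which it does at 55.

I'll round up to 56 growing cultures, replacing any transfers that die. Then I'll type them with both parents as controls and hand over 20 of each. The plan stays at 1:1.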